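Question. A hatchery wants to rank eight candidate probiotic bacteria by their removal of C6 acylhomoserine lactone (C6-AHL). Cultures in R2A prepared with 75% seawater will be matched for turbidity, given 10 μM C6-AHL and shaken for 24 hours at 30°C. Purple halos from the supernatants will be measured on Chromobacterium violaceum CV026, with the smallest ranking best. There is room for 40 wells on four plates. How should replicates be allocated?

Model answer. The ranking rests on how much signal is left, so it assumes that signal would remain if a strain did nothing. Where conditions common to all tubes drive a readout to its floor, differences are erased, and replication merely repeats the bias.

The common condition here is seawater R2A, which by itself can leave 10 μM C6-AHL unable to produce a halo after a day. The mechanism is not known. All eight strains would tie with perfect scores, and the hatchery might adopt an inactive one.

The replicates should therefore be grown in R2A but assayed in phosphate-buffered saline (PBS). Grow four independent cultures per strain. Pellet and wash the cells, match their turbidity in PBS, and incubate 0.5 mL with 10 μM C6-AHL as planned. Give each plate ten wells: one for each strain, one for identically incubated cell-free PBS with AHL, and one for PBS without it. Rank strains by halo size relative to the AHL control on the same plate, using only plates where that control is clearly purple.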